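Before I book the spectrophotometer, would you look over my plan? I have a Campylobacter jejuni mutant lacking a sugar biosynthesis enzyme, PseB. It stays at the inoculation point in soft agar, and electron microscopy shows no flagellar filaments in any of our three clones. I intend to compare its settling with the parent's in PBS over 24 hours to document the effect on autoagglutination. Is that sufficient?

Yes, your PBS assay suits this mutant. The deciding observation is that every clone lacks filaments. PBS can mislead when flagella are only partly impaired, because those populations may still settle like the parent. That is when Mueller-Hinton broth with 0.002% Tween-20 is worth testing. Although your mutation affects a biosynthetic enzyme, its outcome is complete filament loss, which ordinary PBS generally reveals.

Harvest overnight growth of the parent and each clone, and adjust to OD600 1.0 in PBS. Dispense 5 mL portions into glass tubes in triplicate. Measure the upper 1 mL right away, keep the rest still on the bench, and measure another 1 mL from the surface after 24 hours. Take care not to stir up the sediment. Subtract the second reading from the first, divide by the first, and multiply by 100.

The parent should give a high percentage, while the clones should stay largely suspended. Repeat on another day with new cultures, and complement the mutation to tie the phenotype to the gene.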